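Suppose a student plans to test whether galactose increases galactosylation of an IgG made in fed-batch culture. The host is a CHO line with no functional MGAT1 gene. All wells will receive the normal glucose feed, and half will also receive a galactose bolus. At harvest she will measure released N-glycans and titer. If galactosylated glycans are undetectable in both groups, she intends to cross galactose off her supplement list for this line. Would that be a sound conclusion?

**1. When can a negative galactose result mislead?**

In fed-batch CHO cultures that make complex glycans, galactose can do little as a bolus over full glucose, yet raise galactosylation when it replaces much of the glucose feed. The cause is unknown and results differ between labs, so someone with such a line should compare both regimens before rejecting the sugar.

**2. Which fact settles this student's case?**

Her host lacks MGAT1. This enzyme adds the N-acetylglucosamine that begins the first antenna of hybrid and complex N-glycans. Without it, processing stops at high-mannose forms, mainly Man5. Galactose is attached to antenna N-acetylglucosamine, so her antibody's N-glycans offer it no attachment site. Changing the amount of galactose, its timing or its ratio to glucose cannot supply the missing enzyme.

**3. What should she do?**

She should run the bolus test as planned and read it in the ordinary way. A retest by replacement would meet the same block in the pathway. If neither group shows galactosylated glycans, she should record galactose as inactive in this host and cross it off.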